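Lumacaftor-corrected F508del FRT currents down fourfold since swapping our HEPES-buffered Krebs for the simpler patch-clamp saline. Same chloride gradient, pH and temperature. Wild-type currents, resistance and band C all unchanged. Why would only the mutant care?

My best bet is that the swap removed phosphate. Krebs normally contains it, and patch salines often don't. Lumacaftor-rescued F508del current in FRT cells can fall severalfold without extracellular phosphate, while wild-type current holds. The mechanism isn't settled, but sodium-coupled phosphate uptake, possibly through SLC34A2, probably helps the poorly gating mutant open, whereas wild type already opens readily. An effect on function would fit your unchanged band C.

Add phosphate back at your old concentration, or as 1.24 mM K2HPO4 plus 2.4 mM KH2PO4, on both sides. Reduce KCl to keep potassium constant, add calcium last and recheck the pH. Compare old Krebs, patch saline and supplemented saline on sister inserts, allowing 20 minutes before forskolin and measuring CFTRinh-172-sensitive current. Recovery with phosphate alone settles it.

If that fails, compare the recipes for sodium and glucose. Replacing apical sodium with NMDG or choline would prevent phosphate from helping, so make your gradient with sodium gluconate. Missing glucose could lower ATP, which the poorly gating mutant may tolerate less well, so restore 10 mM.

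Should neither explain it, return to the Krebs, and avoid pooling results from the two solutions. If currents now stay low in Krebs too, replace your forskolin and potentiator stocks, since the mutant needs stronger stimulation than wild type.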